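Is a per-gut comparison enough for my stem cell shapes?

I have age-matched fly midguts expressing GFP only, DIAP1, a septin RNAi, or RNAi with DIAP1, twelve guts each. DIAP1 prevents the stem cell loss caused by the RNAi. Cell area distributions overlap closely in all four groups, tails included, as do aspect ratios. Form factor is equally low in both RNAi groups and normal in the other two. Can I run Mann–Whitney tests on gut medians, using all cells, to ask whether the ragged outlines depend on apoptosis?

Yes, go ahead. That comparison can mislead when DIAP1 itself enlarges stem cells, because bigger cells tend to have more convoluted edges. Your areas agree across all four groups, including DIAP1 alone, so size cannot explain the difference and there is no need to match on it.

Take each gut's median form factor, then test RNAi with DIAP1 against DIAP1 alone and against RNAi alone. If the analysis bears out your description, apoptosis is probably not the main reason for the raggedness. Nonapoptotic death remains a possibility.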